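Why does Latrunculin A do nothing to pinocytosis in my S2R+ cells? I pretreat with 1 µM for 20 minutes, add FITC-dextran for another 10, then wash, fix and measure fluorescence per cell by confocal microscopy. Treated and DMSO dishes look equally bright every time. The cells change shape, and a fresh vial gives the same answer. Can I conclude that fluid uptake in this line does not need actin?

Not yet. Your images show what entered minus what left, and these cells can release around 40% of their dextran in five minutes. Latrunculin A inhibits that release as well as entry. Treated cells can take in less than half as much, keep more of it, and catch up with controls during your incubation. A fresh vial would reproduce that perfectly.

The most important changes are to use a much shorter pulse and to measure exit on its own.

1. Give 1–2 mg/mL dextran for just 1 minute, timing each dish individually. If the images are faint, raise the concentration or improve detection, but do not lengthen the pulse.

2. Run 3-, 5- and 10-minute pulses alongside. Keep drug exposure at 30 minutes in total, so the 1-minute dish gets 29 minutes of pretreatment.

3. For efflux, load untreated cells for about 2 hours, wash, and chase in dextran-free medium containing drug or DMSO. Measure the fraction remaining, with closely spaced samples over the first 5 minutes.

4. Estimate the efflux constant k from the initial fractional loss per minute. Signal stays within about 10% of true entry only for pulses shorter than 0.2/k, so shorten yours if needed. Long loading also fills slowly emptying compartments, which can make k look too small.

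5. Neutralize endosomes with 30 mM ammonium chloride after fixation. Acid quenches FITC, and that looks like dextran loss.

6. Confirm that control uptake is roughly linear around your shortest pulse, then plot the treated-to-control ratio against pulse length.

If the ratio starts low and climbs toward one, and the chase shows slower loss with drug, both entry and exit are inhibited. The timings rest on limited work in one line, so let your own curves settle them. For now, you can claim only that net accumulation at 10 minutes is unchanged.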